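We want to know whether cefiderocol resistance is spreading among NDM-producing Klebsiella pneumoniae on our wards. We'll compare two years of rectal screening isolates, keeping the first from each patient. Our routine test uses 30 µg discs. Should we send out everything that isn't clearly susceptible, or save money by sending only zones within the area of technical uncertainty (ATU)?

Repeat sampling of carriers could fake a trend, but keeping one isolate per patient removes that worry.

The cheaper plan, however, checks a screening test only where it admits doubt. Errors outside that range survive, and if they depend on materials or on the mix of samples, they needn't cancel between years.

With metallo-β-lactamase-producing Enterobacterales, cefiderocol discs tend to exaggerate resistance, probably owing to agar, disc brand and strains lying near the breakpoint. A new supplier or a borderline susceptible clone could therefore look like spreading resistance.

Take the first option, because zones below the ATU can be falsely resistant too, sometimes more often than not. Request microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth for every resistant or uncertain isolate from both years, with susceptibility at ≤2 mg/L under the current table. For each year, add the clearly disc-susceptible isolates to the broth-susceptible ones and divide by all isolates tested. Compare those rates before alerting infection control.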